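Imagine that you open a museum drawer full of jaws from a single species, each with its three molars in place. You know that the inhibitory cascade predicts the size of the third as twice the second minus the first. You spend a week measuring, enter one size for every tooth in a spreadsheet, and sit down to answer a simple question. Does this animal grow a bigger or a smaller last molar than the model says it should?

Now, which size did you enter? Suppose the second molar is especially broad. That pushes up the predicted area of the third without touching its predicted length. Suppose also that the third is narrow, which pulls its actual area down. The very same tooth can now be too long for the model and too small in area. We have no settled reason to prefer either answer.

So give your spreadsheet two size columns, maximum length and maximum length times maximum width, and carry both through every analysis on the same jaws. In each, compute every animal's deviation, D = (M3 − 2M2 + M1)/M1, and put a 95% bootstrap interval around the mean. Above zero means bigger than predicted.

Then write one sentence for length and another for area. You may merge them into "bigger" or "smaller" only when both intervals clear zero on the same side. If they don't, look at relative widths before reaching for developmental signals. We know little about how widespread reversals are, so check your own drawer.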